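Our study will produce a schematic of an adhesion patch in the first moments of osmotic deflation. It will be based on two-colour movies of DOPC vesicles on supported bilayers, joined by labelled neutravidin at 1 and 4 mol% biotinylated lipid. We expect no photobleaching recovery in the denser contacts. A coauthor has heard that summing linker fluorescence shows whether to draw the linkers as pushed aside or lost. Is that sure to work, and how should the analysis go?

Yes, the sum, read alongside the images, separates displacement from loss. It cannot tell whether bonds travel intact or let go and rebind nearby, so our arrows will indicate only where the linkers end up.

We predict dark, linker-free blisters at both densities, smaller and nearer the edge at 4 mol%. Drawing the dense patch as uniformly coated on the strength of its bleaching behaviour would be wrong, since such linkers still move aside.

We will film both colours while exchanging 200 μl of a 400 μl, 300 mM glucose bath for 500 mM glucose. Should no blisters appear, we will try a 150 mM shock.

For the frames spanning blister opening, we will subtract background, sum linker intensity within the adhered area, and divide by the normalised fading curve of an unshocked sample. Any decline, or linker signal remaining inside blisters, will prompt an investigation of breakage and anchor pull-out.

Where the blisters are dark and the sum is level, we will draw the same number of linkers before and after, packed more tightly between empty blisters.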